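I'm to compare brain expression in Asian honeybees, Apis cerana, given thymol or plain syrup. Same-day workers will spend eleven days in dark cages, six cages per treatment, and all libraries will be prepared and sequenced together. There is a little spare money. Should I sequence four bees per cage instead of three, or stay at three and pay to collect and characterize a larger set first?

Batch effects needn't decide this, since everything is processed together. The untested assumption is that bees which emerge together also mature together. If a cohort separates into distinct types, the group average depends on how many of each I catch, and one extra unidentified animal per cage does little to fix that. A chance excess of early developers on thymol would read as a thymol response.

Caged Apis mellifera become nurse-like or forager-like by day 8, with hundreds of brain genes differing. I suspect that cerana does too, and the second option lets me check before choosing brains.

I'll take eight bees randomly per cage, plus hive nurses and foragers of the same species. I'll weigh bodies and guts, score hypopharyngeal glands blind, and run hexane extracts of unwashed abdomens by GC–MS. If the split is real, some should share the foragers' hydrocarbon profile and be lighter, with reduced glands. I'll then match states across treatments, unless thymol alters their frequency, in which case I'll draw randomly and report the analysis with and without state.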